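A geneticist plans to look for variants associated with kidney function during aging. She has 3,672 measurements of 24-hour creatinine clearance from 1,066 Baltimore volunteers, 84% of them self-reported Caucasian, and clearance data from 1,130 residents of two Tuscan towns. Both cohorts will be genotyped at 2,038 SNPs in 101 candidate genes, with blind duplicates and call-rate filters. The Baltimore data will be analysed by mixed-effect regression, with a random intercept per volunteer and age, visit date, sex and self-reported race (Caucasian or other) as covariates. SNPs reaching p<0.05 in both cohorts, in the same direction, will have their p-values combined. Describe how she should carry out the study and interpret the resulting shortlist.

Consider what happens to the creatinine she measures. It leaves muscle at a fairly steady rate, is filtered and partly secreted by the kidney, then waits in the bladder and the collection jug. Refrigerated for a day, it changes very little. The larger hazard is never reaching the jug, since one missed void could lower apparent clearance by roughly 15–20%. To create an association, though, such losses would have to track genotype in both countries. They are much more likely just to add noise.

Ancestry could link allele frequency to clearance, particularly within Baltimore's mixed "other" category. However, the race covariate absorbs the broadest contrast, and any remaining bias would need a same-direction counterpart, or a lucky result, in Tuscany. It is unlikely to drive the shortlist.

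Chance matters more. With no true effects, about 2,038 × 0.05 × 0.05 × 0.5, or two to three SNPs, would pass her filter. That is acceptable for a screen, provided she reports it.

She can proceed as planned, using refrigerated, timed collections with paired serum samples and one prespecified genetic model. The random intercept appropriately handles repeat visits for testing average clearance. She should adjust the Tuscan analysis for age, sex and town, and confirm the Baltimore estimates in Caucasian volunteers alone. The shortlist will contain candidate associations with age-adjusted clearance, counting linked SNPs as one signal. Combined p-values below about 0.000025 would survive correction for all SNPs, while weaker ones need independent replication. Claims about the rate of decline would require a genotype-by-age term with random slopes.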